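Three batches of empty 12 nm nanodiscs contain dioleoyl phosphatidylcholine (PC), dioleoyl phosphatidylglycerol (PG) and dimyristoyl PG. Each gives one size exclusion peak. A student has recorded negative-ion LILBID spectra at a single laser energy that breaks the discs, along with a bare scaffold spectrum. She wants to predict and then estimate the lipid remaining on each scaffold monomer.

Each retained lipid adds mass m, so monomers carrying different numbers form a broadened peak. Subtracting the bare width gives an index of that spread, N = (W − W₀)/m, using full widths at half maximum on a mass scale.

If headgroup bonding controlled retention, both PG samples would lead. However, the scaffold mainly contacts tails, which may explain why charge brings no advantage. Predict a tie between the dioleoyl samples and about half as much for dimyristoyl PG. PC would stay high even with short chains. Evidence is limited, so confirm with replicates.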